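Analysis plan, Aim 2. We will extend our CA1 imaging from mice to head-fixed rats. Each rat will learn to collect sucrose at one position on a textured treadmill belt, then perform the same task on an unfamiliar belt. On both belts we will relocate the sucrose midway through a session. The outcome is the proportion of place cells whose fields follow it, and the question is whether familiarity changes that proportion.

Because the unfamiliar belt also comes second, this contrast confounds novelty with order. In mice, a second environment can become mostly goal-referenced and remain so despite matched training. We will therefore measure belt one before any exposure to belt two, then test belt two at introduction and after equal laps. Return toward baseline will support novelty, while persistence will support history. Evidence for persistence is thin and comes from tactile belts. Laboratories disagree for unknown reasons, and virtual reality can preserve spatial coding, so we will check for the bias in each rat.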